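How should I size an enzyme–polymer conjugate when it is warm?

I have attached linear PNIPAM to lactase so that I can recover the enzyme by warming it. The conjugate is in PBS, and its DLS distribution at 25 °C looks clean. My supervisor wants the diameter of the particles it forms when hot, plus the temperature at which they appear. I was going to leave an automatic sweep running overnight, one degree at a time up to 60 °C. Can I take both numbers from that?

The last diameter from that sweep would look like a property of your conjugate, when much of it would reflect your schedule. Uncrosslinked PNIPAM, including PNIPAM attached to protein, forms larger particles when it crosses its transition slowly. In PBS it can also keep aggregating for hours, and the free polymer can reach micrometre sizes. An overnight sweep mixes both effects.

Get the diameter from a fast jump, read promptly.

1. Prepare the PBS sample and a water control at equal concentration, since concentration also affects globule size. Check the cold volume distributions. A 10–25 nm peak can indicate free polymer, though your conjugate may overlap it.
2. Read each five times at 25 °C, roughly 10 seconds apart.
3. Go to 60 °C without stopping, at about 10 °C/min or more. Measure the real rate with a probe in a matching cuvette.
4. Allow about 30 seconds, then take five timed readings. You can let drift settle in water, but don't wait for a plateau in PBS, where a rise may be aggregation.
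5. Cool to 25 °C and check recovery, for three to five cycles. Precipitates in salt may need prolonged cold storage to redissolve, so keep spare aliquots. Run unmodified lactase too, because the protein itself may denature.

Get the transition from another aliquot, stepping by 1 °C from 30 to 36 °C and then visiting 38, 40 and 60 °C. Divide each step by its total ramping, holding and reading time to obtain the effective rate.

If that run finishes at a different size, try continuous ramps between 0.1 °C/min and your top speed, each starting from 25 °C. Fit d = a − b·log₁₀(rate), where d is hot diameter, and inspect the residuals, because this form isn't established for conjugates.

Quote every diameter with its rate, weighting, medium and time since heating. Do likewise for any reduction, 100 × (1 − hot/cold), which will be negative if dissolved molecules assemble into larger particles.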